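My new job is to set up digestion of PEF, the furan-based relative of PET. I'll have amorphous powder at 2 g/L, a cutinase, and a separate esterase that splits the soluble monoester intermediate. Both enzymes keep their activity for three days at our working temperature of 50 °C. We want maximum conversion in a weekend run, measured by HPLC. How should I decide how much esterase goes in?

Heat inactivation would be the obvious fear, but both enzymes outlast the run. I'm less sure about adding a catalyst whose work only appears as the first one proceeds. Any protection it offers has to wait for an intermediate to collect, whereas any hindrance needn't wait at all.

If the monoester inhibits my cutinase, then, a convenient overnight screen might tell me to omit an esterase that would be ahead by Monday. Choosing by product purity could instead make me add too much.

With dilute PET, free MHET hydrolase can reduce 24-hour conversion even in small amounts, and show a best intermediate dose only near 48 hours. The reports are mixed and the mechanism unsettled, so for PEF this is just a suspicion to test. I'll fix the cutinase and use esterase-to-cutinase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. I'll sample at 12, 24, 36 and 48 hours and at the full weekend length, summing diacid, monoester and diester. Each sum gets divided by the esterase-free value for that time. I'll take the ratio that leads at harvest, then confirm it in a fresh series.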